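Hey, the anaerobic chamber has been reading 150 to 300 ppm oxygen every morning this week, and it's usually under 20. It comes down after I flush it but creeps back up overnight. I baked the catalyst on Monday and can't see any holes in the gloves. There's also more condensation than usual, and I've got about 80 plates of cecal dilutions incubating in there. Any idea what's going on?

My best bet is that the 80 plates are overwhelming your catalyst. A little oxygen always diffuses in through the gloves, so it climbs overnight whenever scrubbing slows. There are three causes to consider, likeliest first:

- The catalyst is wet or poisoned. That many plates release enough water to undo Monday's bake quickly, and cecal cultures can make hydrogen sulfide, which poisons palladium. Rebake it at the manufacturer's setting (typically 125 to 200 °C for two hours), add fresh desiccant and activated charcoal, and check that the fan runs. Baking won't reliably reverse sulfide poisoning, so you may need a new pack.
- Hydrogen is running low. Flushing replenishes it, which would also explain the temporary recovery. Check that the cylinder holds the right mix and has pressure, then exchange gas until hydrogen is around 2.5 to 3.5%, staying below 4%.
- There's a small leak. Cuffs, seams and airlock gaskets are the usual places, and glove pinholes are often invisible. Go over them with a hydrogen sniffer or soapy water, then patch or replace whatever leaks.

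To tell these apart tonight, seal the plates in anaerobic jars or boxes with sachets, wipe up the condensation and put in freshly baked, cooled catalyst. Flush, then note oxygen, hydrogen and how far the gloves stand out.

If oxygen stays low in the morning, the plate load was the likely cause, so keep them boxed and swap the catalyst every day or two during big runs. Sagging gloves or unusually high gas use point to a leak. High oxygen despite adequate hydrogen means trying a new catalyst, while low hydrogen means topping up and hunting for a leak. If none of that helps, check the sensor against a resazurin strip, since condensation can upset readings, before calling for service.

Your plates may have lost the most oxygen-sensitive organisms, so replate from an untouched aliquot once readings are stable if you need counts or fastidious isolates.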